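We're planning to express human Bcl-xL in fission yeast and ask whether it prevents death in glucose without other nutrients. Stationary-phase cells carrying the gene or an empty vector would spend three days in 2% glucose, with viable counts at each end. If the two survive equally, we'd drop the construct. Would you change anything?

Add a lower glucose dose. In budding yeast BY4741, 10 mM and 2% kill similarly, yet 2% can obscure a thousandfold rescue, and fission yeast might share that trait.

Titrate glucose on empty-vector cells and run the lowest fully killing concentration beside 2%. At each, calculate log10(Bcl-xL survival / vector survival), where survival is final over initial CFU.

If both show protection, continue with 2%. If only the low dose does, and its glucose hasn't run out, work there. If the confidence intervals exclude useful protection at both, drop the construct.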